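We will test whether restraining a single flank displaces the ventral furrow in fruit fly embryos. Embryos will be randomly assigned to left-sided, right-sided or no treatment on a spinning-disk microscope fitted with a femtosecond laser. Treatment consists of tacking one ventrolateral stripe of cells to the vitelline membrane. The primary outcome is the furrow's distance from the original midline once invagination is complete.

After calibrating exposure on this instrument, we will place every spot at the boundary between cells and membrane, since our endpoint requires attachment throughout invagination. Spots just 2–5 μm into the tissue restrain it only temporarily, and the ensuing recovery of movement could understate the displacement. An initially stationary stripe will therefore not count as success. Failure rates are unmeasured, so each stripe will be followed by kymograph to the endpoint. Embryos whose stripes resume ventral travel will be reported separately, and focal depth will be the first setting we correct.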